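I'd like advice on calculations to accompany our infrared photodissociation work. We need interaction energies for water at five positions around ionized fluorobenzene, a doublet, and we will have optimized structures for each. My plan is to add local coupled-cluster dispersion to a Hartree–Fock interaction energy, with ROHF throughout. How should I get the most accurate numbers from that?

Change where the Hartree–Fock energy comes from. This scheme, HFLD, requires a restricted determinant for dispersion alone. For water on halobenzene radical cations at tight settings, an unrestricted (UHF) reference energy is on average about 0.3 kcal/mol more accurate than ROHF, and 0.7 more accurate than quasi-restricted orbitals (QROs).

1. At each position, subtract both fragments' UHF energies from that of the complex, using the full complex basis throughout. Add the dispersion calculated with QROs.
2. Run with TightPNO and TCutPNO = 10⁻⁸, extrapolating from aug-cc-pVTZ and aug-cc-pVQZ.
3. Read ⟨S²⟩ for the complex and bare cation. Treat a departure of more than 0.2 from 0.75 as a rough alert to calculate ROHF and QRO totals too. Strong contamination can make UHF the worst option, although evidence for that is sparse.
4. Whatever ⟨S²⟩ shows, test all three references against converged DLPNO-CCSD(T) at one typical position.

Report the UHF-based energies if that test is satisfactory. Adopt a restricted reference if it is clearly nearer, and use full DLPNO-CCSD(T) if none is adequate.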